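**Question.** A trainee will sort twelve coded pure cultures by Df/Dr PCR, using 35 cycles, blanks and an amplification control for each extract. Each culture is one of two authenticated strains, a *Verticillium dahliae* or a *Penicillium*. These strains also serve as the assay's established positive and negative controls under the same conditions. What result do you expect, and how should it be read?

**Model answer.** A failed extraction could mimic a negative, but the amplification controls would expose it.

Identity here rests on one marker, which is risky whenever the samples include types on which it was never validated. In cold-exposed mouse brown fat, for instance, the macrophage marker F4/80 also picks up dendritic cells, probably inflating estimates of macrophage division. Among field cultures, Df/Dr similarly overcalls *V. dahliae*, because the lookalike *Gibellulopsis nigrescens* can give the same band. Such cultures need their ITS sequenced and placed among trusted references.

That error requires a candidate whose response is unaccounted for. Here there are only two candidates, and the assay is already known to separate exactly those strains.

I therefore expect a 490 bp band from each *V. dahliae* culture and none from the others. Provided that the controls behave, the trainee should record positives as *V. dahliae* and negatives as *Penicillium*, directly from the gel.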